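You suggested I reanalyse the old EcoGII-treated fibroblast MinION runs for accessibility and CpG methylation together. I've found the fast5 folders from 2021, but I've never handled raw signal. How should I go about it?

Check the flow cell type in the run report first. For 2021 it's probably R9.4.1, for which I'd use Megalodon with Rerio's all-context model for 6mA and Nanopolish for CpGs. Dense 6mA distorts that model's CpG calls, while Nanopolish tolerates it much better.

- Back up the fast5s and confirm with h5ls that they contain raw signal.
- Install Megalodon and a compatible Guppy on a GPU machine, then test a few files.
- Supply your reference and request mod_mappings for a BAM you can sort, index and view in IGV. Average adenine probabilities over 50 bp windows, tuning the cutoff against untreated DNA if available.
- Basecall with Guppy, align with minimap2, then run `nanopolish index` and `nanopolish call-methylation`. Keep log-likelihood ratios ≥ 1.5 (methylated) or ≤ -1.5 (unmethylated).
- Join calls by read ID and position. Active promoters should show high 6mA and low CpG methylation.

Some interference may remain, so check CpGs in heavily labelled regions against bisulfite data, or confirm that conclusions survive masking those within five to ten bases of a 6mA.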